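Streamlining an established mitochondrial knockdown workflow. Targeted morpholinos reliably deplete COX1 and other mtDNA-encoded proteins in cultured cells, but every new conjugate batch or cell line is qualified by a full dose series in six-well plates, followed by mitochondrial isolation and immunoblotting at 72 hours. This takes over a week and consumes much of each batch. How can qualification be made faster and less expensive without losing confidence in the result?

Drop the mitochondrial isolation and blot whole-cell lysates from 48-well plates, which need about a tenth as much conjugate per well. Normalise COX1 to SDHA, and don't boil the samples, because COX1 aggregates.

For new batches, test half-maximal and working doses in duplicate in one standard line, beside a frozen reference batch and a control morpholino. The lower dose exposes weak batches that saturation would hide. For new lines, run four doses of a qualified batch, since uptake and turnover vary.

For COX1, try RT-qPCR at 24 hours, since a 5′ blocking morpholino can rapidly lower this mRNA without cleaving it. RNA responses to translation blocks differ between labs and transcripts, so check each target and line against protein. Unchanged RNA needn't mean failed silencing.

Keep the 72-hour blot unless an earlier readout proves equally discriminating. Validate once against the old workflow, including a deliberately diluted batch, and set pass limits beforehand, such as knockdown within 15 percentage points of the reference. Qualification should then take about five days, or three by qPCR, with full series reserved for borderline results.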